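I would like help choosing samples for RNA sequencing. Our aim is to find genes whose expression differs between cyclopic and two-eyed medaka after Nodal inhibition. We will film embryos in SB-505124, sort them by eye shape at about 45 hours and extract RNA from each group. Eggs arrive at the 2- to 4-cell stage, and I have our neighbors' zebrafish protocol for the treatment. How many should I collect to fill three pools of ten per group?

Most people would dose the eggs on arrival and collect extras to cover losses. However, medaka that meet this drug before becoming blastulae can be expected to disintegrate, so extra eggs are unlikely to fill your pools.

Hold them in plain embryo medium at 28 °C until you see stages 10–11, around 6–8 hours after fertilization. Remove any that lag. Start continuous treatment at only 7.5 µM before gastrulation, with chorions on and solvent controls alongside. This should give intact animals with somite loss, serious brain and spinal cord defects, and frequent cyclopia.

The supporting evidence is too narrow to predict your yield, so film a trial batch first. For each eye class, divide the number of intact embryos in that class by the number dosed. You need 30 per class, so divide 30 by the smaller fraction and add a margin for clutch variation.

At harvest, exclude anything breaking up, since its RNA would reflect tissue death. Balance clutches and dosing stages across the pools.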